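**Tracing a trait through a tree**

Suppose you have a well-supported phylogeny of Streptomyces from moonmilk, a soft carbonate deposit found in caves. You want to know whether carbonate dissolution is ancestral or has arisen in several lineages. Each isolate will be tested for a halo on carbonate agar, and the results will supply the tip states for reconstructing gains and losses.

The usual first choice is to give every isolate the same glucose-containing medium, so that all have a chance to make acid. Yet glucose prevents many moonmilk Streptomyces from clearing minimal agar. Most dissolvers can then be coded as lacking the trait, and the inferred gains and losses may reflect responses to sugar. This suppression occurs across diverse strains, though how widely it extends between caves is less certain.

Obtain the primary tip states from minimal agar containing 2 g/l CaCO₃ and no sugar supplement. Spot the isolates in duplicate, incubate them beside uninoculated plates for 4 weeks at 28°C, and record both growth and halos. Code isolates that fail to grow as unknown.

A parallel set with 5 g/l glucose shows how your own collection responds and catches the tenth or so of strains that need it to clear. Do not merge in scores from dilute nutrient agar, where the effect of glucose runs the other way.

For this tree, reconstruct sugar-free clearing as the main character and map clearing with glucose beside it.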